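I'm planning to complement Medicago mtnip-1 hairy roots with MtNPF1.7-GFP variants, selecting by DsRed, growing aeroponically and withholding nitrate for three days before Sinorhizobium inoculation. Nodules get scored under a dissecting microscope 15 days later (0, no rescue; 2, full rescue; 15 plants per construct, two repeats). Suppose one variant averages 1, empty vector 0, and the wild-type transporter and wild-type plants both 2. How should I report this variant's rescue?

Hairy root complementation asks whether a transgene restores nodule development in transformed roots, which DsRed identifies. The mtnip-1 mutant forms small, arrested nodules, whereas functional MtNPF1.7 allows larger, pink ones to develop. By 15 days, that difference is readily visible under a dissecting microscope.

A three-point score by eye is coarse, so could it have created an intermediate result? You would have to repeatedly mistake arrested or fully developed nodules for something in between, across about 30 plants. Your controls sit at opposite ends of the scale, showing that you can distinguish those states and that the wild-type construct rescues fully in this system. A few borderline calls could shift the mean slightly, but would not move it from 0 or 2 to 1.

Report the variant as giving partial rescue. You could write: "The variant partially complemented the mtnip-1 nodulation defect at 15 days after inoculation (mean score 1, compared with 0 for empty vector and 2 for both wild-type MtNPF1.7 and wild-type plants; 15 plants per construct, two experiments)."

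Show the number of plants in each category for each repeat, so readers can see whether the mean reflects intermediate nodules or a mixture of outcomes. Include the scoring criteria and representative images, and use a rank-based or ordinal comparison with the plant as the unit. Since the scores are ordered categories, describe the rescue as partial without converting it to 50% activity.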